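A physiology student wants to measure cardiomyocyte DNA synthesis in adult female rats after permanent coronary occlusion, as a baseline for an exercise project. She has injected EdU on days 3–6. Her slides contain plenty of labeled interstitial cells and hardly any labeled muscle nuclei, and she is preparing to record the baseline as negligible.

**Is that baseline justified?**

Not yet. EdU marks only cells replicating shortly after injection, so a later response would be invisible.

**How much could she be missing?**

In adult male FVB/NJ mice, expect a peak around days 12–15, near 0.5% of border and 2% of infarct cardiomyocyte nuclei. First-week dosing gives about a tenth of that at best.

**What should she do next?**

The mouse evidence is thin, and rats may differ. She should stagger four-day labeling windows over three weeks, holding dose and harvest delay constant, then adopt the strongest window.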